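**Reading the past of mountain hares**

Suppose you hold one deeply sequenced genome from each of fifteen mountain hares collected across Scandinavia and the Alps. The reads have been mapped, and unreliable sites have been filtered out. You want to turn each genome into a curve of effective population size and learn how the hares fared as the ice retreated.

The customary safeguard against false recent PSMC peaks is to split the first interval for all samples, but this can give a previously clean genome a peak of its own. Instead, fit each hare three times, using the unsplit `-p "4+25*2+4+6"` alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Hare by hare, retain the fit in which lone intervals protrude least above their neighbors, disregarding wider humps. Different hares may need different patterns. The retained curve is not proven correct, so compare its younger portion with an SMC++ estimate.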